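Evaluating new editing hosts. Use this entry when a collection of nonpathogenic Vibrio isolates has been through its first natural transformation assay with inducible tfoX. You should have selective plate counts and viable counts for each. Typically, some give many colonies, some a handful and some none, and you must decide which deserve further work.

1. Retest weak isolates with an inducible tfoX-qstR operon before discarding them or deleting the nuclease gene dns. Uptake and integration also require QstR, so tfoX alone can understate capacity a hundredfold.
2. Run empty vector, tfoX alone and a strong transformer alongside. Give each 300 ng of donor with strain-matched 3 kb arms to keep the comparison fair.
3. Divide resistant colonies by viable cells, and compare replicates on a log scale, since frequencies span orders of magnitude. Record zeros as below 1/(viable cells screened).
4. Read a large gain as suggesting QstR limitation. Expect little from strong transformers or isolates yielding nothing. Evidence for rescue is sparse, so verify each isolate.
5. If transformation stays weak, test a LuxR-responsive reporter in dense culture. Consider deleting luxO only if the signal is low, then recheck growth and production, because many genes are affected.
6. For remaining failures, compare induced and uninduced competence transcripts. Broadly poor induction favors another host, while normal induction makes Dns worth examining.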